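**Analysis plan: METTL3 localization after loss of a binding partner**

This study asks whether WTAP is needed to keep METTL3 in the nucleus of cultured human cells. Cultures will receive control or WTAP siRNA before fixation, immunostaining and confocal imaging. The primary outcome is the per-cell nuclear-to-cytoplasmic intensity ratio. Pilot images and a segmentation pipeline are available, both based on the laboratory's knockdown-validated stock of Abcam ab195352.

Imaging will use Proteintech 15073-1-AP instead. Although specific, ab195352 barely stains cytoplasmic METTL3, which would inflate ratios and could conceal relocalization. It will be reserved for blots. We will titrate the replacement against METTL3-depleted cells in both compartments and require detection of a cytoplasmic positive control before dividing background-subtracted nuclear means by background-subtracted cytoplasmic means. Each compartment will also be reported. Since support for this choice comes from one laboratory, any shift must agree in direction with purity-checked fractionation and, where practical, anti-tag staining of re-expressed METTL3.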